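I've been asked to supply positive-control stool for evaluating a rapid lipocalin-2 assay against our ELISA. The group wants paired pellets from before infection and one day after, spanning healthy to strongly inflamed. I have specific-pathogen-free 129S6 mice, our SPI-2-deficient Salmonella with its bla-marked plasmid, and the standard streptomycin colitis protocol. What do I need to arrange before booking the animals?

My first thought was that any strain with working SPI-1 would deliver inflamed samples overnight. That assumption is unsafe. Following streptomycin, a SPI-2 mutant can fill the gut while lipocalin-2 stays near baseline, leaving me with two sets of negatives. Ampicillin leaves a different microbiota and can raise the day-one signal by about two orders of magnitude.

I'll therefore get ampicillin onto the protocol and check that our stock really grows on it, since leftover drug could suppress sensitive cells. Each mouse will receive one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Twenty-four hours later, I'll collect the negative pellets and infect orally with 5 × 10^7 CFU.

The negatives should read low by ELISA. I'll accept next-day pellets as positives if lipocalin-2 is far above 200 ng/g and cecal histology agrees. Counts should approach 10^9 CFU/g, but they only prove colonization.

This regimen has not been widely tested across facilities, so I'll try a few of our mice before promising a concentration range.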